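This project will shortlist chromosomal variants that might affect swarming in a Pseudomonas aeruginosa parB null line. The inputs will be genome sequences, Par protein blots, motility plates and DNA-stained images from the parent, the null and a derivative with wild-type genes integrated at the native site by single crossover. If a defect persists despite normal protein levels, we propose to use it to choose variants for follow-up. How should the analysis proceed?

No defect will be assigned to a background variant until it has been tested in a strain with a restored parB locus. An integrant can show normal-looking ParA and ParB while keeping motility and segregation defects that restoration corrects. Although that failure rests on a single unquantified observation, overlooking it could fill our shortlist with irrelevant variants.

We will therefore integrate wild-type gidB-parA-parB on a sacB vector, select the second crossover, and verify the locus by PCR and sequencing.

Parent, null, integrant and revertant will be compared in matched medium and growth phase. Growth, swimming, swarming, ParB foci and anucleate frequency will be separate outcomes, with blots reporting abundance only. We will count at least 1,000 cells each for the null and integrant, since partial rescue of segregation is possible, and about 5,000 each for parent and revertant. A zero count among N cells will be reported with its 95% upper bound of about 3/N.

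Defects that disappear in the revertant will be assigned to the altered locus. Only those that persist will trigger variant follow-up.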